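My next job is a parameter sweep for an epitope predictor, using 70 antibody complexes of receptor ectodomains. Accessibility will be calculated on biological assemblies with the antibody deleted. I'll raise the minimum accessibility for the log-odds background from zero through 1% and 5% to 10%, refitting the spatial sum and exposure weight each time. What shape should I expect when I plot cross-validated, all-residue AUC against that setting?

The familiar trap is that bound antibody makes epitopes look buried, but it will be deleted before accessibility is calculated.

What strikes me is that each step makes the comparison group more like the positives, while the test population stays fixed. As two groups converge, their frequency ratios say less about whatever used to separate them. If the test still pays for that separation, a cleaner comparison makes a poorer predictor.

Here I'll be progressively draining the core out of the background, and surface-versus-core composition is much of what the spatial sum detects. So the curve should slope down. For the sum alone, I expect a barely visible dip at 1%, a few hundredths lost at 5%, and around twice that at 10%. Refitting exposure may soften the decline, by an amount I can't predict, but I shouldn't expect it to level the curve.

With AUC taken over every residue, my default must be the zero setting, which keeps all buried residues in the background. I'll fit that first and use the same homology folds for the others. I'll calculate AUC per antigen, average within families and plot each cutoff's paired difference from zero. Unless a filtered table actually wins that comparison, the unfiltered one goes into the predictor.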